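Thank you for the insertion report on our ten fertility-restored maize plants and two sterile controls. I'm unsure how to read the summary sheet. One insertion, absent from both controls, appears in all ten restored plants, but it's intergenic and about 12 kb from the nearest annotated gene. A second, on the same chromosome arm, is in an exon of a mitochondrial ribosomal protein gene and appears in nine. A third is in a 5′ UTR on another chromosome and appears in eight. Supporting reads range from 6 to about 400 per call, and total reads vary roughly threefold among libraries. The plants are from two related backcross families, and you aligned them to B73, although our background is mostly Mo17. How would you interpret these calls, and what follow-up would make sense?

The exon insertion in the mitochondrial ribosomal protein gene is the best candidate, despite appearing in only nine plants. It probably disrupts the gene, and loss of mitochondrial gene expression functions is a known route to restoration in CMS-S maize. In CMS-S, a fertile plant can also truly lack the family's restorer, because mutations at many loci restore pollen and every cross through the male selects for new ones. The intergenic insertion is more likely a linked passenger, though it stays in contention. The 5′ UTR insertion is weakest, since related plants share many insertions and absence from just two controls can easily be chance, but keep it on the list.

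Treat a missing call as unknown for now. With calls supported by as few as six reads and libraries varying threefold, a real insertion could be missed. Read counts also reflect amplification and mapping efficiency, so they don't reliably indicate zygosity or importance. Check whether the tenth plant has a small library or a few reads below the calling threshold.

The first step is PCR on all twelve plants for all three insertions. Use a gene primer with a primer for the element's end, plus a flanking pair for the empty site, and sequence the junctions. If the tenth plant is positive, both linked insertions remain candidates. If it is truly negative, retest its identity and fertility, then test allelism by crossing it or its restored progeny with a carrier. Provided the restorer is seed-lethal, two CMS-S heterozygotes give about half defective kernels if allelic, which favors the linked site. Normal kernels indicate a different restorer and don't count against the exon insertion.

Realign to Mo17 before designing primers. Its intergenic regions differ greatly from B73, so the 12 kb distance may be wrong, and insertions in Mo17-specific sequence could have been missed altogether.

Then genotype about 50 to 100 progeny per family, including steriles, and look for recombinants between the two linked insertions. If this is CMS-S, use progeny from restored plants crossed as females, because only restorer-carrying pollen functions and crosses through the male yield essentially no steriles. The rate of new restorers is uncertain, so test any fertile noncarriers the same way. Self some carriers too, since defective kernels would fit an essential mitochondrial gene. Cosegregation only establishes linkage, so start looking now for an independent allele.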